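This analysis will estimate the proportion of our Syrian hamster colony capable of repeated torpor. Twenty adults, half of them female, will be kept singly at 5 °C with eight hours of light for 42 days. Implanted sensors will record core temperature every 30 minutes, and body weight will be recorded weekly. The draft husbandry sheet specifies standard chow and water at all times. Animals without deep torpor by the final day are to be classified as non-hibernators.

A quick tally would mislabel capable animals as non-hibernators, because unlimited food typically delays onset to about three months. We will therefore amend feeding, subject to explicit welfare approval, daily breathing checks and rescue limits. After 21 days of acclimation, animals weighing 115–135 g will lose their hoards and receive 10 g, then 5 g, then 3 g daily. Onset is expected near day 31. We will report entry separately from repeated, spontaneously ended bouts, which depend on starting weight and apparently on acclimation. Both proportions will describe early hibernation under food restriction.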